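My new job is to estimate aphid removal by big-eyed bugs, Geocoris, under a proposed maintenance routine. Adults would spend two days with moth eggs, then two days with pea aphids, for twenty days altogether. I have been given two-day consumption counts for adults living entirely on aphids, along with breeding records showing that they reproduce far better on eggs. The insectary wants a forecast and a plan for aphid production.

Five aphid periods times the recorded count, B, would give 5B. But B describes bugs that never get a good meal. Mine will have just had two days of eggs, and a well-fed predator may pass up most inferior prey through a short gap even when there is nothing else to eat.

I will therefore forecast r × B per aphid period, starting with r = 0.3. That totals 1.5B, or 15% of the 10B eaten in twenty days on aphids alone.

This starting value is borrowed from limited evidence on Orius, and Geocoris may have different reserves, so I must measure it afresh. My pilot will run for several cycles with aphids only, eggs only, no prey, eggs alternating with aphids, and eggs alternating with no prey. If those last two perform alike, aphids add little nutrition. Half the alternating replicates will start on each food. I will offer equal aphid numbers, count survivors at every change, log predator deaths and correct with predator-free dishes. Production must cover the surplus I offer, including the aphids left uneaten.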